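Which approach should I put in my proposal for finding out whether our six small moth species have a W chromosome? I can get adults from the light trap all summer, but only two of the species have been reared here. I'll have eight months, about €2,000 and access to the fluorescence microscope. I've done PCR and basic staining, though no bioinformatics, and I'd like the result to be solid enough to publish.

I'd propose sex chromatin screening in all six species, backed by chromosome work in the two you can rear. Sex chromatin alone can mislead in either direction, so call the other four provisional.

1. In months 1 to 3, stain Malpighian tubules from about ten adults per sex and species with orcein or DAPI. Keep vouchers, confirm identities by COI barcoding, and collect eggs from trapped females, which have usually mated. If females lack a single clear body, check larvae around the third instar, since in some tortricids it is distinct then but fragmented in adults.
2. In months 2 to 5, make DAPI-stained spreads from larval gonads and wing discs, aiming for five larvae per sex. One fewer chromosome in females suggests Z0, but check pachytene oocytes for an unpaired Z, since a WZ1Z2 trivalent gives the same difference.
3. In months 5 to 7, run genomic in situ hybridisation with labelled female DNA and excess unlabelled male DNA to highlight the W. Include a known WZ species, such as Ephestia kuehniella, and leave month 8 for writing.

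Allow roughly €1,100 for hybridisation, €500 for barcoding, stains and rearing, and €400 for repeats.

If you need firmer evidence for species that won't breed, compare male and female sequencing coverage with a bioinformatics collaborator. That would probably consume your hybridisation budget, and it identifies the Z more readily than it proves a W absent.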